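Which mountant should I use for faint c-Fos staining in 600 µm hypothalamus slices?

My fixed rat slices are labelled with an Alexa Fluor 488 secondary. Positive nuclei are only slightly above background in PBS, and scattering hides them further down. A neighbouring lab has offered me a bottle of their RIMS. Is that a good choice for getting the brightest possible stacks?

I would choose OPTIClear. RIMS is fine for strong labels, but it is loaded with iohexol, which suppresses fluorescence from xanthene dyes like yours. Lowering the concentration reduces that penalty without removing it, and other solutes can provide the missing refractive index.

Dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in water, titrate to pH 7-8 with HCl, and top up to 10 mL. Allow six hours at 37 °C and image that day. The gain varies, so compare shallow and deep nuclei in both media using leftover slices.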